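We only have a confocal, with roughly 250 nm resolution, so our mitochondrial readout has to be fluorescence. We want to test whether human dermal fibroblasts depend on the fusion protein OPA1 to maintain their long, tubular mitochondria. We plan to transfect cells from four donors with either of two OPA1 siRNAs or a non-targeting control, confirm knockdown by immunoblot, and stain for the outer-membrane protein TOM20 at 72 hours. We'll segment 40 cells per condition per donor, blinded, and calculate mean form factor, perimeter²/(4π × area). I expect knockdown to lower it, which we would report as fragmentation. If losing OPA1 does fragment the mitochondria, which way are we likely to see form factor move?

For form factor to follow fragmentation, the pieces must be rounder than the original mitochondria, and that difference must survive imaging and segmentation. Your formula gives 1 for a circle and rises with elongation or branching. A tubule 5 µm long and 0.5 µm wide scores about 3.6, while a 1 µm fragment of the same width scores about 1.2. Cutting up a network adds total perimeter, but averaging over individual mitochondria means that each piece is judged on its own shape.

Your resolution will blur those outlines. Adding a generous 250 nm to both dimensions brings the tubule to about 2.7 and the fragment to about 1.1, which still leaves a wide gap. Crowded fragments may merge near the nucleus, but fibroblasts are flat, with much of their network spread through thin cytoplasm, and a few clumps would carry little weight among many separate fragments.

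The less obvious assumption is that an outer-membrane stain reports the loss of an inner-membrane fusion protein. TOM20 would miss altered cristae, or a divided matrix inside a continuous outer membrane. However, you are asking whether long tubules become separate short bodies, and when they do, the outer membrane divides too.

TOM20 could also make swollen fragments look hollow, which matters because a segmented ring has extra perimeter and less area. A 1 µm body with a 0.3 µm hole would score about 1.9, even counting its inner edge. That narrows the gap but remains below the blurred tubule, and well below longer or branched ones. Reversing the result would take a population dominated by large, thin rings, which would be conspicuous ballooning beyond the fragmentation you propose.

Finally, the immunoblot will establish knockdown, two siRNAs guard against off-target effects, and blinded analysis across four donors tests whether the change is reproducible.

If losing OPA1 fragments the mitochondria, you should see mean form factor fall toward 1. Go ahead as planned.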